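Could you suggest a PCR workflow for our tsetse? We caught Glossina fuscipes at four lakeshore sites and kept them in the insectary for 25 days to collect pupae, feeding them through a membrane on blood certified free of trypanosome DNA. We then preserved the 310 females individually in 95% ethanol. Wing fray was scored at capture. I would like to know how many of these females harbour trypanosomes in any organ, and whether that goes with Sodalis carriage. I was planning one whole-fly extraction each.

Your whole-fly plan suits this material. I would advise differently for flies preserved at the trap, because DNA from swallowed trypanosomes can pass for infection. It reportedly remains for up to eight days in abdomens and only 24 hours in heads, so those flies are best screened using the head and proboscis.

Your females spent 25 days on clean blood, about three times the longer window. The clearance estimates are preliminary, but that is a wide margin. Dropping the abdomen would simply lose the midgut infections you want to count.

1. Let the ethanol evaporate from each fly and place it in its own tube, using clean forceps. Include an extraction blank in every batch.
2. Freeze the tube in liquid nitrogen and crush the entire fly with a fresh pestle. Purify the DNA on a column, following the kit's tissue limit and elution volume.
3. Run ITS1 PCR for trypanosomes with positive and no-template controls, and assign provisional identities by band size.
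4. Test the same extract for Sodalis using the chromosomal haemolysin gene, which is reportedly more dependable than plasmid targets.
5. Run a tsetse PCR on negatives. If it fails, dilute or repurify the extract and repeat before scoring that fly.
6. Sequence representative positives, and check apparent Sodalis absence by qPCR, since conventional PCR misses low densities.
7. Calculate prevalence with confidence intervals for each site. Fit a separate logistic regression for each trypanosome species on Sodalis status, wing fray and site, because pooling sites can create false associations. Leave out interactions unless positives are plentiful.

Describe the result as infection among females that survived the holding period. A positive does not show where the parasites were or whether the fly could transmit them. To learn whether infections are mature, dissect fresh flies from your next collection.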